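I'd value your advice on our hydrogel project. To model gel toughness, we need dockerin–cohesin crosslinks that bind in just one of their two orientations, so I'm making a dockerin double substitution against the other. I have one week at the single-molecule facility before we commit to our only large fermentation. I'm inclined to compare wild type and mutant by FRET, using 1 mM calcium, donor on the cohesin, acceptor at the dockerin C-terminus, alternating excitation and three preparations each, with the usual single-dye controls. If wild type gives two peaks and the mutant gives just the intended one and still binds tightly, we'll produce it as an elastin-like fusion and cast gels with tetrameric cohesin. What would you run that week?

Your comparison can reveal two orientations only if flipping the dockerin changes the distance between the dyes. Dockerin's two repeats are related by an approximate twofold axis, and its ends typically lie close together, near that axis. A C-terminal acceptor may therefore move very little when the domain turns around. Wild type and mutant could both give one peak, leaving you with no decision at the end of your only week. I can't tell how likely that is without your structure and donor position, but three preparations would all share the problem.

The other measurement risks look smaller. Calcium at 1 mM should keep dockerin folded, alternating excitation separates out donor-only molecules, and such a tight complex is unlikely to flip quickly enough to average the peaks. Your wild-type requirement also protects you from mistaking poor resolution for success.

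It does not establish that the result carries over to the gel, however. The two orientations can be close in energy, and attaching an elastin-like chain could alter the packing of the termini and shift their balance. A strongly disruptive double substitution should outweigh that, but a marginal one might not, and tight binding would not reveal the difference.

If an attached chain could tip that balance, what about the attached dye, which the gel will lack? It meets different surroundings in each orientation and could penalize just one. A weak substitution and the dye might then erase a peak together, although that orientation remains common without the label. Two wild-type peaks would not exclude this, and another dye site could bring its own bias. I can't say that it will happen, but your only fermentation needs a measurement without dyes.

I would give most of the week to single-molecule pulling, since the two orientations load the complex differently and may rupture distinguishably. Beforehand, prepare wild type and mutant with site-specific tethers, marker domains and the intended elastin-like junction. Establish two classes of trace with unlabeled wild type, then count them in the mutant with and without dyes. Commit only if the unlabeled mutant's unwanted fraction is small enough for your model. If the classes cannot be separated, treat orientation as unresolved and hold the fermentation.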